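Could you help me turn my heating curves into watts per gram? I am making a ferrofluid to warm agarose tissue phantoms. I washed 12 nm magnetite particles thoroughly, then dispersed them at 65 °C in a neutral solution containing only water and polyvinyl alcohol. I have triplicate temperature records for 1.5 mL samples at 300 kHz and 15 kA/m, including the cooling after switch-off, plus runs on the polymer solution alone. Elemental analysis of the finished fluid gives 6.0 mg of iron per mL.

You can use your elemental analysis for the mass. That choice becomes misleading when particles have been treated with warm, concentrated citric acid, because much of the iron can end up as dissolved complexes or minute fragments that contribute almost no heat. Such fluids need their magnetic oxide content measured by magnetometry. Your washed particles were warmed only in neutral polyvinyl alcohol solution, which does not etch them, so the standard calculation applies.

1. Fit the early, straight part of each temperature record, leaving out any brief probe lag after switch-on. Express the slope in kelvin per second.

2. Fit the polymer-only runs over the same interval and subtract their slope. This removes warming caused by the apparatus.

3. Use the cooling records to find the rate of heat loss at the temperatures you fitted. If it is appreciable, add that cooling rate back, treating samples and blanks alike.

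4. Multiply the corrected slope by the sample's heat capacity to obtain the power in watts. For 1.5 mL of dilute aqueous fluid, the heat capacity is about 6.3 J/K. Include the vial's contribution if it warms along with the liquid.

5. Work out the iron in the coil. You have 6.0 mg/mL × 1.5 mL = 9.0 mg, or 0.0090 g.

6. Divide the power by 0.0090 g to get the specific loss power per gram of iron. To express it per gram of oxide, multiply that answer by about 0.70.

7. Repeat for all three records and give the mean and spread, carrying the assay's uncertainty into the final error.

When you write it up, state 300 kHz and 15 kA/m beside the value, since heating depends on both, and say whether your grams refer to iron or oxide. The data you already have are enough to finish the job.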